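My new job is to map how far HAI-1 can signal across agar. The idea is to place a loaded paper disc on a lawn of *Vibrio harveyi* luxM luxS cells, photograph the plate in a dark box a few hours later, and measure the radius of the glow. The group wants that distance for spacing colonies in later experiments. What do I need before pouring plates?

A halo forms where diffusing signal reaches cells and they answer with enough light for the camera. Its radius therefore reflects the lawn's responsiveness as well as the molecule's travel.

That matters because there is a luxM luxS strain that, in mid-exponential AB liquid culture, makes only about a thousandth as much light with HAI-1 as with equimolar AI-2. The same HAI-1 roughly doubles its response to low AI-2. If my lawn behaves similarly, the signal could travel a long way without producing a visible halo. Results are mixed across labs, and agar may change things, so I need my own test.

First, I'll dilute three independent overnights 1:100 in AB and compare vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2 and both, reading light per OD600 at mid-exponential phase. Any HAI-1 that neither induces nor boosts gets checked with an HAI-1 reporter.

Second, I'll mix those four treatments evenly into agar and seed identical lawns. I'll fix lawn age and camera settings, avoid saturated pixels, and confirm that growth is comparable.

Third, I'll choose the background. If HAI-1 lights the lawn well unaided, plain agar will do. If it mainly enhances AI-2, I'll try 0.1–0.25 µM AI-2 throughout the agar, borrowing that range from liquid culture.

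Fourth, I'll put HAI-1 discs and solvent discs on matched plates. After subtracting camera background, I'll divide the brightness at each distance from an HAI-1 disc by that at the same distance from a solvent disc. With AI-2 present, I should look for a modestly brighter zone on an already glowing lawn.

Finally, I'll find the farthest distance at which that ratio stays above the scatter among control plates. That is the radius I'll give the group, together with the lawn age and AI-2 level at which to use it.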